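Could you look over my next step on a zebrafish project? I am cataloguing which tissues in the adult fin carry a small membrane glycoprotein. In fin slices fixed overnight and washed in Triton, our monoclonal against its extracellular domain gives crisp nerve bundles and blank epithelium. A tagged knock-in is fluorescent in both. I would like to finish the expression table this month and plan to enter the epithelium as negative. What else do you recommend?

Entering "negative" now could turn a staining failure into a claim about expression. An antibody can work on fixed nerves yet miss the same protein in neighboring epithelium, and your knock-in gives you reason to check. The precedent is Basigin in fly epidermis. It is qualitative and involves a single antibody, so it may not carry over to fish.

1. Most importantly, label some fresh slices while they are alive. Try 1:100 primary in saline without detergent, for 15 minutes at room temperature.
2. Rinse in PBS for 3 minutes, three times, and immediately fix in 4% paraformaldehyde. Take 18 minutes as your starting time.
3. Prepare fixed-first and no-primary slices too. Divide each group between Triton X-100 and 0.3% Tween-20 for blocking, secondaries and washes, because detergent tolerance is a separate issue.
4. Use one set of microscope settings and judge the epithelium itself.

Compare any recovered pattern with the knock-in, as antibody can cluster proteins on living cells. If nothing appears, write "not detected," because intracellular or inaccessible protein would escape live labeling.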